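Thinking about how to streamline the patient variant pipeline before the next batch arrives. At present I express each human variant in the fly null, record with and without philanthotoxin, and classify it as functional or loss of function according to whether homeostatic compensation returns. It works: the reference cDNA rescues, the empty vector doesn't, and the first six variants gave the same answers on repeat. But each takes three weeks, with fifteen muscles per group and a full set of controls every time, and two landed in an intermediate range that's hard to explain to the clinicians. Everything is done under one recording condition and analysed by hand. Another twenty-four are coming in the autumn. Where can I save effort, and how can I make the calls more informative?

I'll save most by screening in batches and reserving the full workup for ambiguous variants.

- I'll order all constructs together, at one attP site, and stagger crosses so that four to six variants share interleaved reference and empty vector controls.
- I'll resample my existing data to see whether eight muscles per group, from at least four larvae, gives the same calls. If so, I'll start there, with a preset rule for extending to fifteen. Untreated groups stay, since variants may alter baseline release.
- I'll automate mini detection, EPSP measurement and quality checks, validating against my six hand-scored variants.

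For the clinicians, I'll report percentage rescue, with empty vector at zero, reference at 100, and confidence intervals calculated by larva. That separates partial function from noisy data. Known benign and pathogenic variants should set the thresholds, with about eleven needed for moderate evidence under ClinGen guidance.

My single recording condition could hide defects that depend on calcium, so I'll retest the two intermediates at about 0.3 and 1.5 mM, using voltage clamp for the latter. I'll include reference and empty vector at both, since even a null that fails in low calcium may compensate at 1.5 mM, leaving nothing to rescue. Each call will state the calcium used. I'll also check protein abundance and localisation to distinguish instability from impaired activity.

Before autumn, I'll pilot this on those two and adopt whichever condition discriminates best. Suspected dominant variants will also need testing with endogenous protein present, since rescue of a null can miss dominant effects.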